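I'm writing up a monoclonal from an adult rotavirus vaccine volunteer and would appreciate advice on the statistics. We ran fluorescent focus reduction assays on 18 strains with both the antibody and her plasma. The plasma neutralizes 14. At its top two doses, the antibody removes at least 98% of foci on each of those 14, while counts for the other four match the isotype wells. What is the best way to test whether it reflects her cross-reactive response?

Use the ordinary comparison of antibody IC50 with plasma ID50. A lower endpoint such as IC20 is needed when several curves level off around or under 50%, leaving real inhibition uncounted. Your antibody almost eliminates foci on every plasma-sensitive strain and leaves the rest untouched, so IC50 misses nothing.

Fit the titrations and take the concentration that halves the focus count. List the four unaffected strains as above your highest dose. Present the antibody and plasma calls in a two-by-two table, which in your case shows complete agreement.

Next, calculate Spearman's coefficient across all 18 strains, giving the four resistant ones the same, least potent rank. A strong negative relationship would mean that antibody and plasma favor the same strains. Look at the scatterplot too, since those four could drive much of the trend in a small panel. Include IC80 and maximum inhibition in the results table.

Describe agreement as support for a common specificity. To confirm it, you need independent epitope evidence, such as an already characterized antibody-resistant variant that also loses sensitivity to her plasma.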